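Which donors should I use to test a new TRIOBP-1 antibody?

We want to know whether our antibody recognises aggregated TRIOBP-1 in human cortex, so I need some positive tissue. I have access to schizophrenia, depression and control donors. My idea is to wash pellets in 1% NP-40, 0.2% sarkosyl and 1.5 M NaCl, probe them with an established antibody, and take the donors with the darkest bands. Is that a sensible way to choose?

Best answer: You could end up picking mostly controls. Despite the salt and detergent, yours is a mild preparation, which in rodent brain leaves actin in the pellet alongside aggregates. That matters because TRIOBP-1 binds actin. There are human cortex collections in which patients with either diagnosis give only about half the control signal after mild washing, yet are positive much more often after stringent washing.

Screen with the harsher version, keeping everything cold. After Triton extraction, do two washes in 1.6 M sucrose plus 0.5% Triton, a 16-hour DNase I digestion in 1 M NaCl with magnesium and calcium, one enzyme-free salt wash and two 0.5% sarkosyl washes. Collect each pellet at 130,000 × g for 45 minutes.

Try this first on tissue with a known aggregate, such as DISC1, and blot input beside pellet. You want actin gone and the aggregate still there. TRIOBP-1 that survives is then probably aggregated, though it could be some other detergent-resistant form.

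Have a blinded colleague call the bands with your established antibody, and take the stringent-positive donors forward.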